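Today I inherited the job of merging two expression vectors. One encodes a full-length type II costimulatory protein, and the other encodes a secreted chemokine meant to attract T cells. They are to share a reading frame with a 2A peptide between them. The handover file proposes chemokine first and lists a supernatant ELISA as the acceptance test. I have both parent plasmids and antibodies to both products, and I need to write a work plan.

A quick pass on that ELISA could certify cells that display almost no costimulatory protein. A type II protein can fail to appear on the surface when it follows a secreted partner through 2A, even though the partner comes out normally. A shared frame does not let me use one product as proof of the other.

My main change will be to put the membrane protein first. It keeps its signal anchor, gets no signal peptide and loses its stop codon. T2A follows, and then the chemokine with its own signal peptide and a stop. This leaves roughly twenty extra residues on the extracellular end, which I would rather accept than risk losing display.

Support for this comes only from 4-1BBL with IL-12, so I will also make the inherited design. I will compare both with the mixed parent plasmids at equal total DNA, using intact-cell flow cytometry and ELISA at about 48 hours. Only a version that delivers both products goes on to a functional test with T cells.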